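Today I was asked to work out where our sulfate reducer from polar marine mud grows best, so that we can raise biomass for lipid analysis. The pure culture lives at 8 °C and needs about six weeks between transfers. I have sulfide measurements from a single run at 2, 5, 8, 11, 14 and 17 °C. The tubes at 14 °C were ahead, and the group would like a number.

What we need is a temperature that works transfer after transfer, and one run cannot give me that. A cold-adapted culture may be quickest at first under conditions that gradually wear it down. I know of this from only one ammonia oxidizer, and accumulating heat damage is an untested explanation, so I must check our organism directly.

Doublings per passage are about log2(1/f), where f is the inoculum fraction. At 10%, I get just 3.3. Even the second passage could therefore catch the culture partway through a decline.

I will keep triplicate lines at 11, 14 and 17 °C, plus controls at 8 °C, for three passages or more. Every transfer will use the same dilution at the same sulfide level. I will plot the exponential slope of ln(sulfide) over time against passage number, and track final sulfide as well. Lines that keep losing ground to the controls are out, and ambiguous ones get another round. The fastest steady line supplies our number, which may still be 14 °C. I will warn the group that a full curve, including the cold end, could take a year.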